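Dear student,

A faint red halo can surround root cells that make mCherry targeted to the endoplasmic reticulum. Some of the protein stays free and slips into neighbouring cells, which then appear to express a gene they may never have switched on.

Likewise, when an enzyme inside a lipid vesicle makes a nucleotide needed to copy its own gene, inactive genes in nearby vesicles get copied too, probably because the nucleotide leaks. Both readouts credit a place with something that came from elsewhere. Now to your plan.

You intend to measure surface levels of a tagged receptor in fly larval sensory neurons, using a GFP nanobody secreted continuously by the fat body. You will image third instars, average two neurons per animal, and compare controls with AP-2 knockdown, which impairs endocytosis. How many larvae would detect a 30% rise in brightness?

Your label also has days in which to move, and a label that moves may keep shining where it lands. Here it would ride the receptor inward, making endosomes your halo. Since that is normal trafficking, there is no leak to plug. Controls could be bright with stored nanobody, and you would have sized the experiment for a rise that never comes.

A continuously supplied nanobody records past surface exposure. For the worm receptor DMA-1, AP-2 loss dims the neuron, probably because most signal is internal. In flies that is only a suspicion, so run a pilot before choosing a number. Sum punctate and diffuse green separately in controls, and check the puncta against Rab7 and AP-2 to distinguish endosomes from surface clusters. If endosomes dominate, plan for possible dimming, and calculate replicates from the pilot's knockdown effect and variation between larvae.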